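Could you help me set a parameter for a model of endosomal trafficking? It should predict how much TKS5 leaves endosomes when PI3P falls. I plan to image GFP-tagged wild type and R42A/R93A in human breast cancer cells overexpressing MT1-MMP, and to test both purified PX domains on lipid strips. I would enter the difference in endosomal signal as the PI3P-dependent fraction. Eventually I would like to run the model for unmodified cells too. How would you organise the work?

The endosomal signal you will measure arises from two inputs. TKS5 must associate with the cytosolic tail of MT1-MMP, and PI3P also contributes. R42A/R93A removes both lipid binding and the association, so your subtraction would assign the entire loss to PI3P. I would proceed as follows.

First, and most importantly, add the single mutants to the strips and the imaging. R42A loses strip binding, but its recruitment falls only slightly. R93A retains most strip binding, yet is not recruited.

Second, co-immunoprecipitate all four variants with MT1-MMP, as full-length proteins and as isolated domains. Expect full-length R42A to keep the association, and R93A and the double mutant to lose it. Don't describe this as direct binding in the model, because whether the contact is direct is unknown.

Third, segment the endosomes and measure intensity in cells with comparable levels of TKS5 and MT1-MMP. Counting cells with puncta can miss the small changes your model needs.

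Fourth, measure the response to lipid loss itself. Treat cells expressing wild type with 6 µM SAR405 for 15 minutes to inhibit VPS34, alongside a vehicle control. Endosomal recruitment will fall. TKS5 at invadopodia relies on PI(3,4)P2 and persists, giving you an internal control.

Fifth, compare full-length and tail-deleted MT1-MMP in cells lacking endogenous MT1-MMP. Otherwise the endogenous protein makes a complete requirement look slight.

Two limits affect your parameter. Strips are qualitative, so R42A may not be as cleanly defective on bilayers, and its small drop is no exact measure of the lipid's share. Also, endosomal TKS5 is barely visible without MT1-MMP overexpression, and the lipid's share at endogenous levels is not established.

When the mutants, depletion and tail deletion agree, model MT1-MMP as required and PI3P as contributing. Fit the PI3P response to the depletion measurements, and restrict your predictions to overexpressing cells.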